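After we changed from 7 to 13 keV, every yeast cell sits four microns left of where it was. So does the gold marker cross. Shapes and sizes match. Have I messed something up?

No, nothing is wrong. The gold cross moved with the cells, so this is almost certainly a small shift in beam position, which is common after changing energy or refocusing.

1. Measure the cross's centre in both maps, horizontally and vertically, and apply that offset to your 13 keV scan positions.
2. Align existing maps with the same translation, using whole pixels to preserve the counts. Rescan any cells clipped by the frame.
3. Take a quick map of the cross after each energy change, and leave about five microns of extra margin until you know the offset repeats.

If the cross keeps moving at fixed energy, the optics are probably still settling thermally. Give them 15 to 30 minutes, and ask the beamline scientist if it continues.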